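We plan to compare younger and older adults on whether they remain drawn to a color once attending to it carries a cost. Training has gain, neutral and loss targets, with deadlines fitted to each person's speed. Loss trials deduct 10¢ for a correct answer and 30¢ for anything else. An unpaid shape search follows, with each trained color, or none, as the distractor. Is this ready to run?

Reviewers will wonder whether older adults can keep up with training, which your individual deadlines should ensure.

I would pause over the fact that the supposedly costly behavior protects people from a greater cost. What an outcome teaches can depend on what would have happened otherwise, so a deduction may act as encouragement. Each loss target found is worth 20¢ to your participants. Such scoring yields capture by loss colors, probably as a result of relative reward. Greater capture in older adults could then be read as a failure to learn from punishment, when they had learned just what you paid them to learn.

Change the scoring before you recruit. Set errors and timeouts to zero for all three colors, and let correct answers carry the risk: an 80% chance of −10¢ and a 20% chance of +10¢ for loss, the opposite for gain, and nothing for neutral. Tell people only that they may win or lose money.

The heavy charge for misses looks necessary to keep people searching, but responding generally holds up without it. Whether that extends to your older group needs a pilot, with accuracy and timeouts inspected by color and block. To stop lower accuracy from leaving the loss color less practiced, draw each target from the colors with the lowest running total of correct answers.

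Finally, ask what caused their wins and losses, treating any reference to color as awareness. Within each age group, test awareness against distractor condition, since purposely withholding answers predicts loss capture especially in aware participants.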